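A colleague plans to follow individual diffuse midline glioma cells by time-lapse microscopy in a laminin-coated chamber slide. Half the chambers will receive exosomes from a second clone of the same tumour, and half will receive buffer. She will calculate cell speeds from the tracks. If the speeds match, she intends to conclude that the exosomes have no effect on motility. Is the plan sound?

The tracked cells release exosomes too. In diffuse midline glioma spheroids, sibling exosomes make no detectable difference to untreated cells, yet partly restore migration slowed by GW4869, an inhibitor of exosome release. Her design could therefore overlook activity, although that spheroid behaviour may not carry over to single-cell tracks.

She should run DMSO and a non-toxic, release-lowering dose of GW4869 side by side, each with and without exosomes. Faster movement with drug plus exosomes than with drug alone shows activity in inhibited cells. Approve the plan once it includes all four groups.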